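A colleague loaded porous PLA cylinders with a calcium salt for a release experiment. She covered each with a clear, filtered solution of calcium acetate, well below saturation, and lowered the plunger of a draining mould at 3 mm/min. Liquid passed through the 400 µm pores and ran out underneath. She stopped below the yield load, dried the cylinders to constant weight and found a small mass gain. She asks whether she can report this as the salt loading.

Blaming the small gain on the slow stroke would send her off to repeat sound work. Speed becomes a worry when a concentrated particle slurry is pressed in a draining mould. There, water probably escapes ahead of the solids and leaves a paste too thick to enter, which is the reason for pressing at about 100–200 mm/min.

Her salt was fully dissolved. It travels with the water, so drainage neither concentrates the remaining liquid nor builds a cake. She can keep 3 mm/min. A modest gain is natural, because only the solution retained in the cylinder leaves salt behind on drying.

She should subtract initial dry mass from final dry mass, divide by final mass, and report the mean and spread across cylinders. A water-only blank, dried in the same way, will reveal any change in the polymer itself. She should state the drying conditions, since the salt can retain water of hydration, and avoid rinsing, which would dissolve it. With those routine details, the result can be reported as salt loading.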